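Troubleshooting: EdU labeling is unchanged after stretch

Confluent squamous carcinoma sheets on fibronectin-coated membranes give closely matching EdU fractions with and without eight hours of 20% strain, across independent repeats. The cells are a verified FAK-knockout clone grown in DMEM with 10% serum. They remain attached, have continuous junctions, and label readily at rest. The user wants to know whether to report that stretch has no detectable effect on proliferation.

The deciding detail is that this clone lacks focal adhesion kinase (FAK). In cells that have it, stretch can activate FAK at even inconspicuous matrix adhesions, and the resulting growth signal can conceal inhibition from junctions. Those cells need a FAK inhibitor before and during stretch. Here the drug would have no intended target, so the ordinary comparison is appropriate.

1. Confirm that strain reaches the sheet by measuring distances between the same nuclei before and during extension.
2. Check that paired chambers had equal density and identical EdU pulses.
3. Express each run as its stretched EdU fraction divided by its static fraction. Average the log ratios from at least four runs and calculate a confidence interval.
4. If the interval sits tightly around zero, report no detectable effect at this strain and duration. If it is wide, the result is inconclusive and needs more replication.

Restrict the conclusion to this clone. Laboratories have reached differing results on junctional load and growth, so test any other line directly, including the parental one.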